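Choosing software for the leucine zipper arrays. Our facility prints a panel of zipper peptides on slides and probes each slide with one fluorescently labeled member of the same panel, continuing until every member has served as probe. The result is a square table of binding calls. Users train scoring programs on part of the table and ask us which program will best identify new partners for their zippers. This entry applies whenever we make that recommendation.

1. Mark cells where the probe and printed peptide are identical. These report homodimers, which may be far more frequent than binding between different zippers.
2. Calculate S/N and E/[N(N−1)/2] for N peptides, S homodimers and E heterodimers. Measure this for each panel, because the gap need not match that of a proteome-wide screen.
3. Tally identical pairs among each program's top predictions and hits. Pooled precision can reward a program that proposes hardly any partners.
4. Delete identical and training pairs from the candidates, and homodimers from the held-out positives. Rerank, refill the lists, and recalculate precision and precision-recall area. Base the recommendation on this step, since it measures what users want.
5. Compare with the product of training partner counts, because promiscuous zippers also make easy guesses.
6. Assess homodimer calls separately against random and partner-count rankings, as that skill has its own uses.
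7. Validate from the refilled lists, with positive and random reference pairs. Changing instruments alone cannot remove the bias, because true homodimers also form in solution.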